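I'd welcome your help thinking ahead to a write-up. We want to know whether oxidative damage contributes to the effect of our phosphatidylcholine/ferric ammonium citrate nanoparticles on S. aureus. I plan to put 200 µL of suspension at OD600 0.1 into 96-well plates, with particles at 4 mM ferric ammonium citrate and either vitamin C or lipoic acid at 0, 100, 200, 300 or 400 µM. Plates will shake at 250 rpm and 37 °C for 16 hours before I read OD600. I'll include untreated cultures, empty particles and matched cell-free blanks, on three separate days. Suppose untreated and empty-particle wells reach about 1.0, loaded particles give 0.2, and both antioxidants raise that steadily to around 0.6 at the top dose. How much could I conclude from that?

My first thought is whether the antioxidants could harm the bacteria themselves. At 400 µM, both are only around 70–80 µg/mL, which S. aureus should tolerate, although ascorbate can promote radical formation with iron. Any toxicity would lower growth, so it could make me underestimate the rescue but could not create it. A steady rise to the top dose suggests it is not dominating.

Next I wonder whether they simply remove iron. Even the top dose supplies only one molecule per ten of ferric ammonium citrate, and citrate already competes for the metal. Sequestration would need a very steep iron dose response, or a small active pool, to restore half the lost growth. Two chemically different antioxidants agreeing makes that less likely. Could they just stimulate growth? They add little nutrient, so tripling the density that way seems implausible, and antioxidant-only wells would confirm it.

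I would conclude that the results support a contribution from oxidative damage. I would write that both antioxidants dose-dependently relieved growth inhibition, recovering about half the OD600 deficit at 400 µM. That does not mean half the effect is oxidative, or that the remainder is not. Claims about killing would need viable counts, and naming the damaged target would need a direct oxidation assay.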